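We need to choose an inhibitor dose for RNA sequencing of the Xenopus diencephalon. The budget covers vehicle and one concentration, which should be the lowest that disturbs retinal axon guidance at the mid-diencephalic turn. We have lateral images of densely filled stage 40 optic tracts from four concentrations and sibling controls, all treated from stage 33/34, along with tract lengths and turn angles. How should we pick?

Suppose N axons reach the turn and only M continue. While those M remain visible, length and angle can stay normal, so both could overlook an effective dose.

Width, however, grows roughly with axon number. The perpendicular width at the turn, W1, reflects N, and the greatest width beyond it, W2, reflects M. Partial stalling therefore pushes W2/W1 below its usual value near 1, although the ratio does not equal M/N.

Measure it blind in all well-filled brains. Choose the lowest dose with ratios clearly below controls, real downstream thinning and endings at the turn.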